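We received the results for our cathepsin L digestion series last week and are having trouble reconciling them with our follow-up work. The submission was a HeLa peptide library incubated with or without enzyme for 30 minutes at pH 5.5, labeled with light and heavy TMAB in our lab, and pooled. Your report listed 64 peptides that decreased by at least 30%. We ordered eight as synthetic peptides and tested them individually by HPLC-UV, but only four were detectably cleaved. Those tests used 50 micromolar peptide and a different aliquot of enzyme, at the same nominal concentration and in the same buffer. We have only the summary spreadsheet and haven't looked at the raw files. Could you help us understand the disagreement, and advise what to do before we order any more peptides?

The likeliest explanation is that some of the 64 are false positives, since a 30% decrease can fall within the scatter of a single light/heavy comparison. Impurities in some TMAB batches can also iodinate Tyr and His or cyanylate Cys, depleting a peptide in one channel and mimicking cleavage. Your four negatives could also be slow substrates that the HPLC assay missed. I'd hold the order and work through these checks:

1. Review the raw data. Send us the eight identities, marking which were cleaved, so we can check sequence assignments, overlapping peaks and agreement between charge states, and search for iodinated and cyanylated forms. Meanwhile, see whether the failures cluster near the cutoff in your spreadsheet, which would suggest noise, or are the ones containing Cys, Tyr or His, which would suggest the labels.

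2. Look for products. Fragments of a candidate appearing only in the enzyme channel are strong evidence of cleavage, although their absence doesn't exclude it. This needs only a no-enzyme search of the existing files.

3. Retest under more sensitive conditions. Each library peptide was probably far below 50 micromolar, and if that concentration saturates the enzyme, the fraction cleaved can be small. Try 5 micromolar, with the original and tenfold more enzyme, sampling at 0, 30 and 120 minutes. Include a confirmed substrate and a no-enzyme control, and use LC-MS if possible, because a product can coelute with its parent.

4. Compare the enzyme aliquots. Four positives show that the second is active, but it may be weaker. Assay both with a fluorogenic substrate after activation in fresh 2 to 5 mM DTT, or titrate with E-64, and match the active concentrations.

If the negatives are cleaved on retesting, assay conditions explain the disagreement. If they resist, treat them as false hits and repeat the library digestion in triplicate, with swapped labels and an E-64-inactivated enzyme control. Real substrates will decrease with active enzyme whichever label they carry, whereas labeling losses follow the tag.

For the next order, prioritize peptides that fall at least twofold in both label orientations, ideally with a matching product. Exclude the TMAB ratios of all peptides containing Cys, Tyr or His, even unmodified ones, unless identical untreated aliquots labeled light and heavy give equal signals and negligible side products.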